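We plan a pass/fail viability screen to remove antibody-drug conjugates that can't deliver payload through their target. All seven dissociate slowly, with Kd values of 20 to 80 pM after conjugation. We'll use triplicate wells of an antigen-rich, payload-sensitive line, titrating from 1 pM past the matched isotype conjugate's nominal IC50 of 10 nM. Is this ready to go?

Your control has an effect of its own, and such controls can obscure a real difference. One conditional Atf4 mouse allele, for instance, is already inactive before deletion, so deleting it seems harmless. Among conjugates, moderate binders can be wrongly rejected, probably because nonspecific killing arrives before they occupy their antigen.

For that to happen, occupancy must be low where the isotype starts killing. Your weakest binder reaches 10/(10 + 0.08), or over 99%, at the isotype's IC50, and exceeds 90% at a tenth of that concentration. Every candidate has ample opportunity to show targeted delivery. Go ahead with the screen, and drop those that fail to beat isotype.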